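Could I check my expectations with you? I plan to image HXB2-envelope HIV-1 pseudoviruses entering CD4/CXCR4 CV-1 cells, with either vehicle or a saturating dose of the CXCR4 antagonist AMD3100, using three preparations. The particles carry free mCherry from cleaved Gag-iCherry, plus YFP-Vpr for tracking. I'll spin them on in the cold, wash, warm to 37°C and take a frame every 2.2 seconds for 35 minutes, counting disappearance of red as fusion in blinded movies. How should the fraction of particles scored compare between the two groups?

Your groups differ in more than fusion, because blocked particles can still be endocytosed and may accumulate in acidic compartments. Any acid quenching of mCherry would therefore not cancel, and could inflate the AMD3100 count. However, mCherry's pKa is around 4.5 or below, so near-complete loss would need a pH lower than the roughly 5 to 6.5 your particles are likely to meet within 35 minutes. At most, you should see partial dimming.

YFP is much more acid-sensitive, so some internalised particles could lose their tracking signal. Those would stay red and would not count as fusion. Using the initially double-labelled, cell-bound particles as your denominator keeps this from skewing the fractions. Bleaching should be similar in both groups, and its gradual fade looks quite different from content release within a frame or two.

You should see a much lower scored fraction with AMD3100, close to zero, because HXB2 needs CXCR4 whether it fuses at the surface or in endosomes. With vehicle, expect a minority of particles to lose red abruptly while the YFP spot persists. Keep the drug present through the wash and imaging, and your comparison should work as planned.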